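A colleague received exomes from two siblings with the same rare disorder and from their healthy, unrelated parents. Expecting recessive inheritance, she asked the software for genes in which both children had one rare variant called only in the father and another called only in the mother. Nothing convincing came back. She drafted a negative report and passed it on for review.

The report is premature, because one overlooked allele in a parent would erase the causal gene from that search. She should rerun it across all genes, asking only that the siblings share two rare heterozygous coding or splice-region variants. Parental genotypes come afterward, to phase the pairs and rank those with one variant from each side first. A shared variant called in neither parent should stay until she has viewed the parents' reads, particularly beside a repeat. Alternate reads resembling the children's support inheritance, even under a confident reference call, while thin coverage settles nothing.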